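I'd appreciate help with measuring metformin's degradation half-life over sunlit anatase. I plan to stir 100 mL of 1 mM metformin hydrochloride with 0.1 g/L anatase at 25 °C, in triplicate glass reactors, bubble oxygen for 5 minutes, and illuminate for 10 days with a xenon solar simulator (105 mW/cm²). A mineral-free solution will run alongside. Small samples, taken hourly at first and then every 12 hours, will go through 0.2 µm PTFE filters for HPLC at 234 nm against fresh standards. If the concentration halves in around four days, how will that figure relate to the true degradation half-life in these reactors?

Let's start with the inventory: we have 100 µmol of metformin and 10 mg of anatase, so halving means losing 50 µmol. Could adsorption masquerade as degradation, given that we filter off the solid? At roughly 50 to 100 m²/g and one molecule per square nanometre, the anatase holds only about 1 to 2 µmol. That is far too little, and this small, very hydrophilic cation has little affinity for PTFE either.

Next we ask whether five minutes of oxygen can last. Saturation gives about 1.2 mM, or 120 µmol, and every 10 mL of oxygen headspace adds roughly 400 µmol. An unsealed reactor instead resupplies from air. Complete mineralization would demand more, but removing the parent takes only around one oxygen molecule each. We probably have enough for the first halving, and any slowing as oxygen falls would be part of the real kinetics in these reactors.

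Then we ask whether concentration faithfully tracks the parent remaining. Small samples of stirred suspension remove liquid and catalyst together, so they leave concentrations unchanged. Evaporation would hide some loss, but it would take around 10 mL in four days to lengthen our figure by roughly a fifth. That is unlikely in covered reactors held at 25 °C, and it would show up as a rising concentration in the mineral-free solution. With ordinary separation of metformin from its products, the 234 nm peak should give us what we need.

So we should expect about four days to be a fair estimate of the true degradation half-life in these reactors, and sampling every 12 hours resolves it well. Metformin barely absorbs sunlight, so the mineral-free solution should stay nearly flat. We should report it as the time to lose half the parent at this starting concentration, loading and irradiance, since surface reactions need not be first order.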